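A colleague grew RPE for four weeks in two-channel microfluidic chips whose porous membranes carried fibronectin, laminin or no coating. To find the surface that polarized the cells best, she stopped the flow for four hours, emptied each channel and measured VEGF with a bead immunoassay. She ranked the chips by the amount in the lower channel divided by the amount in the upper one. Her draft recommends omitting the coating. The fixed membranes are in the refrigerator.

The recommendation is premature. In chips, as on inserts, a brief VEGF collection can make polarized cells on coated membranes look unpolarized or reversed. She should cross-section the stored membranes, stain bestrophin-1, and calculate (basolateral summed fluorescence ÷ signal area) ÷ (apical summed fluorescence ÷ signal area). Values above one show correct orientation. She should then rank surfaces by the mean across donors, treating differences within donor variation as ties. Comparing this ranking with the bead results will show whether the two disagree in her chips, but VEGF alone should not overturn it.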